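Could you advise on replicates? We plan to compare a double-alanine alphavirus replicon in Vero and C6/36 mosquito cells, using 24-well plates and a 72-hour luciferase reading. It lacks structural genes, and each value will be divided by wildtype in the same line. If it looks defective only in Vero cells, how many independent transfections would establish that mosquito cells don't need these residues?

Most people would worry that the lines transfect differently, but normalising within each line covers that.

My concern is that you identify the material before it multiplies and measure it afterwards. In between, a fitter minority can become the majority, and do so in every repeat. Hamster cell stocks meant to lack a surface sugar show a similar pattern: sugar-making cells of unknown origin can take over, and every replicate then binds like the parent.

Your minority would be RNA with wildtype sequence. It would inflate the mutant's apparent fitness, and tight error bars would make a shared requirement look convincingly host-specific.

Even a non-spreading double mutant can be displaced within 48 to 72 hours in one host and not another, though nobody knows how commonly. No number of replicates excludes this. Start with three transfections, adding wells for RNA at 4, 12, 24, 48 and 72 hours. Remove template DNA, run RT-PCR with a control lacking reverse transcriptase, and sequence the input and everything with signal. A rising wildtype share means that the substitutions are costly in mosquito cells too. Claim tolerance only if the whole replicon's sequence is stable and early kinetics match wildtype.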